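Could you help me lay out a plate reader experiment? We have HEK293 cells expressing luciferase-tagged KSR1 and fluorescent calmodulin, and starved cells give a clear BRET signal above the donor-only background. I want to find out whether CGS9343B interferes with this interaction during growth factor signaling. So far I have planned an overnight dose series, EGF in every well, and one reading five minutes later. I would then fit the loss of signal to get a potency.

Hold off on fitting a loss, because your curve may rise. In fibroblasts overexpressing KSR1, EGF quickly separates it from calmodulin. CGS9343B prevents the separation while leaving basal binding alone, so treated wells could read higher than vehicle.

Begin with drug-free wells. Record a baseline, inject EGF or buffer, and follow the signal for ten minutes. Choose a reading time after the response levels off.

Next, give vehicle and every dose both an EGF well and a buffer well, and repeat on three separate days. Subtract the donor-only ratio and scale unstimulated vehicle to 1. Plot EGF minus buffer against dose. If release is blocked, this difference climbs from a negative value toward zero while the buffer wells stay level. That is the curve to fit. This interpretation does not apply if EGF raises binding or the drug lowers the baseline.

Check viability, reporter expression and receptor phosphorylation. The pattern may not transfer to your cells, so confirm it with an unrelated antagonist and a pull-down in 1 mM calcium, where such differences can outlast lysis.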